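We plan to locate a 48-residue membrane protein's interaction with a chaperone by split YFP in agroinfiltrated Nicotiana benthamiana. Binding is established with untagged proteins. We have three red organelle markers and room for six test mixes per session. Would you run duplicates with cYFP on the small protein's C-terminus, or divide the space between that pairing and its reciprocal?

A false interaction is the customary fear, but your independent binding evidence answers it. Notice instead how much you are adding to how little. When an attachment makes up much of a molecule, it can spoil that molecule's normal contacts. Geneticists meet this when a short peptide left by an early stop codon apparently stays active until it is tagged, possibly because tagging upsets its folding, binding or location.

Even cYFP, at about 9 kDa, outweighs your protein. Should it obscure a sorting signal, duplicates would simply miss the same organelle twice.

Divide the space. Fluorescence from both pairings doesn't mean that they occupy the same compartments, and fragment size won't tell you which to trust. Image each against all three markers, with controls, across three experiments. Begin at OD600 0.1 per strain, then vary the density and try the small protein's N-terminus. Report every pattern, and exclude no organelle on one configuration.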